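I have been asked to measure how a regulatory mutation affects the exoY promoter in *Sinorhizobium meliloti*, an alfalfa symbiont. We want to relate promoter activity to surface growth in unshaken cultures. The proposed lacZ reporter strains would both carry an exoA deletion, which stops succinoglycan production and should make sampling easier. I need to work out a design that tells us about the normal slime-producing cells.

I should measure the regulatory mutation in the succinoglycan-producing background as well as in ΔexoA. Giving both strains the same deletion does not guarantee that their ratio carries over. In *Vibrio fischeri* ES114 grown statically with calcium, removing LitR roughly doubles a sypA reporter when the polysaccharide gene sypQ is missing, yet barely lifts it in intact strains. That tells me what can go wrong, but rhizobia and exoY require their own comparison.

1. I will assemble four strains with the same reporter: wild type, regulatory mutant, ΔexoA and the double mutant.

2. I will grow biological replicates of all four together, using the unshaken conditions and harvest time relevant to our surface growth.

3. I will include films and clumps in the samples, even for ΔexoA. Otherwise both pairs could be misread and still agree.

4. I will calculate regulatory mutant divided by wild type, and double mutant divided by ΔexoA. If those ratios agree closely, we can keep the easier strains for this promoter and condition.

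5. If they differ, I will report both and choose neither yet. The difference will not tell me its cause, and slime could make the intact reading the faulty one.

6. I will then try whole-culture measurements, which are a reasonable proposal rather than a demonstrated cure. For all four strains, I will collect liquid, film and wall growth and inspect the vessels for leftovers. I will lyse mechanically, confirm breakage under the microscope, and divide reporter activity by total protein measured within the protein assay's linear range.

7. I will recalculate both ratios. If either moves so that the gap closes, our routine assay was probably to blame, and I will use the whole-culture value. If the gap stays after I have verified recovery, lysis and normalisation, the backgrounds really differ, and I will use the intact value for slime-producing cells.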